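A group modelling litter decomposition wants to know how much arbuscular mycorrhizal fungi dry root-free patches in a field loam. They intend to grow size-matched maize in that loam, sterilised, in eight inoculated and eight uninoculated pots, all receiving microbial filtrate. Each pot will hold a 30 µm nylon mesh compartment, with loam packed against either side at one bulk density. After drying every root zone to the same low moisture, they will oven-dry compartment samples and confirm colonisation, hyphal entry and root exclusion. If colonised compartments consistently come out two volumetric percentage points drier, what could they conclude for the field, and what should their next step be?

Two volumetric points is twenty millilitres per litre of soil, which could matter to decomposers in an already dry loam. Size matching and a common root-zone endpoint make greater plant demand an unlikely explanation, the filtrate limits differences in other microbes, and equal packing and confirmed root exclusion deal with density and stray roots. I would accept that inoculation made these compartments drier.

Carrying the number to the field depends on how water leaves the controls. A root-free patch in real loam is continuous with its surroundings and loses water towards roots through fine pores and films, with or without fungi. Here that route crosses nylon. Openings of 30 µm empty at a suction of roughly ten kilopascals, far wetter than the intended endpoint. Unless fine particles bridge them well, the mesh could become a hydraulic barrier as drying proceeds. Packing loam against both faces helps contact, but does not establish that the connection survives drying.

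Hyphae crossing the mesh could then carry water, internally or along their surfaces, over a break that the field patch does not have. The controls would stay artificially wet, and the fungi would be credited with removing water that continuous soil would have lost anyway. Consistent replication and confirmed hyphal entry would look the same in either case. Adding an air gap would help isolate hyphal transport, but would take the system further from what the modellers need.

They could therefore conclude that the fungi increase drying across this mesh, while the field effect might be much smaller, even negligible. Their next step should be a plant-free comparison of identically packed loam with and without mesh, dried from one side over the same moisture range and duration, then sampled at the compartment position. If the mesh holds back water on anything like the two-point scale, they should withhold that figure and repeat with an interface shown to conduct like the loam. If its effect is clearly much smaller, they can use two points as a provisional estimate for comparable drying conditions.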